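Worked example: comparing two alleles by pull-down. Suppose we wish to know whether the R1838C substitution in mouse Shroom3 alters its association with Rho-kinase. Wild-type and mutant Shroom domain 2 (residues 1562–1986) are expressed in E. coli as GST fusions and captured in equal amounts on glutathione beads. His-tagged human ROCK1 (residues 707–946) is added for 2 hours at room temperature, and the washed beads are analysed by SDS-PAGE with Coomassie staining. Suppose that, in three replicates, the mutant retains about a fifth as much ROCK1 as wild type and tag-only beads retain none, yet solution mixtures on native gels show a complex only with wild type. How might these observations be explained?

I first ask whether the two assays demand the same thing of a complex. On beads, the Shroom domain is concentrated and held on dimeric GST, so a ROCK1 coiled coil that lets go can readily rebind before washing removes it. In a native gel, the partners are pulled apart as they migrate, and a short-lived complex smears or vanishes. A weakened interaction could therefore survive partly on beads and give no shifted band.

Could the residual fifth be background that fails to cancel? Tag-only beads exclude sticking to GST or resin, but they lack the mutant domain and its breakdown products. The ROCK1 fragment is roughly 30 kDa, near where clipped GST fusions might run. Such a fragment would have to comigrate and supply a fifth of the wild-type signal in every replicate, and a lane of mutant beads without ROCK1 would settle that. A sticky, misfolded fraction is also possible, but nothing here suggests one, and I don't need it to explain the data.

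I also wonder about charge, since replacing arginine changes native mobility. However, one charge in about 425 residues should move the complex only modestly. It is unlikely to hide it exactly beneath a free-protein band, and it would not explain the pull-down loss.

I read the results as consistent: R1838C substantially weakens association with ROCK1, probably leaving residual binding too short-lived to survive electrophoresis. I would not translate a fifth as much retention into a fivefold affinity change, because saturation and washing losses affect the two alleles unequally. Nor does the blank gel mean that binding is zero. A solution titration by calorimetry or fluorescence anisotropy, under reducing conditions for the new cysteine, would measure the size of the defect.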